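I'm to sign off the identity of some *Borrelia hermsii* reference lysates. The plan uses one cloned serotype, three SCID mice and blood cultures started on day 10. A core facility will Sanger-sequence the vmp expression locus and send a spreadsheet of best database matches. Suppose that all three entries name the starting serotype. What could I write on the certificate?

A best match reports the majority, and I would be using it to vouch for a whole population many generations removed from its founder. Wherever cells change type unprompted, a minority can build up behind an unchanged majority. Lifting selection makes that easy to overlook, because the original type never disappears.

Here the founder persists for lack of antibodies while gene conversion carries on. Three correct matches could therefore come from three mixtures, and I would be overstating their purity. In fact, on the limited evidence available, most day-10 SCID cultures are detectably mixed. Switching rates alone wouldn't have told me so, and the excess is unexplained.

For now I could write only "founder sequence predominates". I'll request the raw traces to look for overlapping peaks, and digest each amplicon beside the inoculum's. Ambiguous samples need deep sequencing or about 60 amplicon clones, which gives a 95 percent chance of catching a 5 percent variant. I'll also ask for an earlier harvest, chosen by typing serial samples from day 3. Switching is undetectable then in immunocompetent mice, but I must establish that in ours.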